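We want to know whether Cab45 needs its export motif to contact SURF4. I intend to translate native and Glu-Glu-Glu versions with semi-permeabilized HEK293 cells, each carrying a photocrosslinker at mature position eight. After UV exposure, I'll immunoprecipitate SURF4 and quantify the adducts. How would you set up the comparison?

Change the neighboring sequon's asparagine to glutamine in both constructs. In this translation system, Glu-Glu-Glu blocks Cab45 glycosylation while sparing the sequon and signal cleavage, so your current design changes two things.

Acidic substitutions don't always do this, and labs get differing results, so run your originals with and without PNGase F. Wild type should drop. An equal mutant drop shows retention, while a smaller or absent one, with digested bands level, shows loss.

Crosslink the glutamine pair unless your mutant proves to be glycosylated.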